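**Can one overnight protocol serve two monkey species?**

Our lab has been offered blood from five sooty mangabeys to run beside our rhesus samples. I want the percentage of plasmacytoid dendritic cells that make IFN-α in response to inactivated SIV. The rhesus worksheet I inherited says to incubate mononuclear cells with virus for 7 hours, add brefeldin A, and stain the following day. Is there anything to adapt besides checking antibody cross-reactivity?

Both species switch on IFN-α strongly within 2 hours of meeting inactivated SIV, but mangabey expression drops away while rhesus expression persists. Anything secreted before brefeldin A is invisible to your stain, so waiting 7 hours can make responsive mangabey cells look silent.

Change the worksheet for both species: add brefeldin A at 10 µg/mL 2 hours after the virus, then collect the cells at 18 hours. Also process all blood immediately and at the same pace. A few hours on the bench may blunt mangabey responses, though that effect is poorly documented.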